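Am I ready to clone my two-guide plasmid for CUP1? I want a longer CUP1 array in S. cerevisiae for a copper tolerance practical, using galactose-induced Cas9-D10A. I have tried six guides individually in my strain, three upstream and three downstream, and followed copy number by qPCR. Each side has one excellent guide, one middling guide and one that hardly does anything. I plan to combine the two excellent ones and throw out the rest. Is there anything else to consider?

Combining the two winners is the usual choice, but it assumes their gains add, and two strong nicks can underperform or even stall expansion. Pair one excellent guide with the middling guide on the opposite flank, ideally at a third to half of its solo rate. Try the feeble one there too, because it may still multiply its partner's effect. Judge strength at the actual sites, as you did. Few pairs have been tested, so run yours beside single-guide and no-guide controls, and keep whichever adds the most copies per generation.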